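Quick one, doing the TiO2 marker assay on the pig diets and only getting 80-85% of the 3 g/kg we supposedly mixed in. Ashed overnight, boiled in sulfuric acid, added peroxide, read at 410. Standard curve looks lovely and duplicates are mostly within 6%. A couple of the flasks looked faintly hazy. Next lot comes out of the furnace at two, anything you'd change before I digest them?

Digest them longer and hotter, as that haze is most likely undissolved TiO2. With 7.4 M acid, allow at least an hour of gentle boiling, covered, and continue until clear. If haze persists, use about 13 mL of concentrated acid with 3.5 g of potassium sulfate on a Kjeldahl block at 420°C for two hours, under extraction. Cool before diluting into water and adding peroxide. Any haze surviving that is probably silica, so spin or filter it out before reading.

Add two checks at two o'clock: a weighed portion of the TiO2 actually used in the diets, and a few duplicates digested the old way. Then read the results like this:

1. If the harder digestion raises recovery, dissolution was the problem, so use it for digesta and faeces too. A lovely curve won't reveal this if the standards were prepared separately.
2. If the TiO2 alone reads low despite dissolving fully, check its purity and your stock concentration.
3. If the TiO2 recovers at 95% or better but the diets stay low, spike marker-free feed before the next ashing. Low spike recovery points to transfer losses or matrix effects, so rinse the crucibles with acid and make standards in blank diet digest. Good recovery points to mixing or sampling, so grind a larger composite to 0.5 mm and repeat.

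If it still reads low with good spikes, use the analysed concentration in your digestibility calculations.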